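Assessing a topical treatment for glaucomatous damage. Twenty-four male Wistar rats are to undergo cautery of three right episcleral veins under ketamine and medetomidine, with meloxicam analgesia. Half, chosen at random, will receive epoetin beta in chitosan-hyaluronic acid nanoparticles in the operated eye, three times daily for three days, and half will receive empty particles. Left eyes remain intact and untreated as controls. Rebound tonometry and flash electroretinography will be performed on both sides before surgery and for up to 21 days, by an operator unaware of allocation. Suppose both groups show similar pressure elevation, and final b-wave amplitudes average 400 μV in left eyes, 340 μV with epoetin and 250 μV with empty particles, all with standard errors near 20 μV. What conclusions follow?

I first ask what else the treatments could do. Chitosan alters epithelial permeability, repeated drops wet the cornea, and the anaesthetics and meloxicam can affect pressure, retinal responses or inflammation. Both groups receive all of these, however, and their pressure elevation is similar, so none readily explains the advantage with epoetin.

Could cautery disturb the left eye and spoil it as a reference? Unilateral injury can activate glia in the opposite retina, but a large loss of b-wave amplitude there is unlikely, and the preoperative recordings and bilateral tonometry would expose it. Even a 10% depression would only move the true normal value to about 445 μV. That would change the estimated degree of protection while leaving the randomised comparison between operated eyes intact.

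That comparison gives 340 minus 250, or 90 μV, with a standard error of roughly 28 μV. At about three standard errors, it is convincing. The deficit relative to left eyes falls from 150 to 60 μV, so roughly 60% of the loss is avoided, although the remaining deficit is less precisely established.

I conclude that cautery impaired retinal function and that epoetin nanoparticles partly preserved or restored it by the final recording, without evidence of acting through lower pressure. Treated eyes reached about 85% of the control amplitude, against 63% with empty particles. Because the b-wave mainly reflects bipolar cell activity, a specific claim of ganglion cell survival would need cell counts or a ganglion cell response.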